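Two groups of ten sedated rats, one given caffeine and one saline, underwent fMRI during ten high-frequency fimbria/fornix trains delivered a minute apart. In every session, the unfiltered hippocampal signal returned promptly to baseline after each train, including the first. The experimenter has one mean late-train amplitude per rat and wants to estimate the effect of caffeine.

Compare the ordinary group means, using all the rats. To see why, let a brief-response session have late amplitude A. When the first train provokes a prolonged response, probably through afterdischarges, that amplitude becomes A + D. A group with a fraction p of such sessions averages A + pD, so pooling shifts the group difference by (p1 − p2) × D. That would call for classifying sessions first. Here every first response recovered promptly, giving p1 = p2 = 0, and the term vanishes. Report the difference with a Welch confidence interval.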